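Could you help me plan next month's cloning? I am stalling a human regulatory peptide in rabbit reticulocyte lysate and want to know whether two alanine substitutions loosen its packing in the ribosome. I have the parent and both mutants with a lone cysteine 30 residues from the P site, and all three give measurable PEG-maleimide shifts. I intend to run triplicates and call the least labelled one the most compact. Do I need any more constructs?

Yes, you need about fifteen more. Each peptide has its own labelling ceiling even outside the ribosome, and ceilings can differ about twofold. A loose chain with a low ceiling can therefore look buried, however many replicates you run.

Give all three peptides single cysteines at 20, 25, 35, 40 and 45 as well, and widen that range if the signal fails to flatten at either end. Label the isolated complexes identically, quench, precipitate peptidyl-tRNA and calculate shifted/(shifted + unshifted) after subtracting background.

Then divide each peptide's values by its own outer plateau and find the interval where they pass one half. If a mutant crosses closer to the P site than the parent does, it protects fewer residues and is more extended.

This approach rests on a single bacterial peptide, so calibrate it in your lysate with a compact reference and one extended by proline. Check that RNase release makes the protected sites reactive, and assay stalling separately. Your present constructs tell you only about accessibility at position 30.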